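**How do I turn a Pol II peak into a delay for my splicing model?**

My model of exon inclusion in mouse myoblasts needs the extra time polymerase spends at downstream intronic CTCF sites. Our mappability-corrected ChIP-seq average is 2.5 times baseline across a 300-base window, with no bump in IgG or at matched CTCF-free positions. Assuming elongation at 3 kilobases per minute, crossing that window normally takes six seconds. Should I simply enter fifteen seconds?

Divide by matched input, at both the CTCF sites and your control positions, before converting anything into seconds. These sites can be overrepresented two- to threefold in the starting chromatin, even when all your checks look clean. Your nine extra seconds could come entirely from DNA recovery.

Use input from the same myoblast preparation, with comparable depth and identical processing. Sum reads within the window and compute R = (ChIP/input at CTCF sites)/(ChIP/input at controls). Assess the four counts by Fisher's exact test, calibrated by shuffling site labels.

If R is near one, these data support no added average delay, though particular introns might still have one.

If R is convincingly higher, rule out a local drop in input, then look for a sense-strand peak at the same position in nascent RNA data. You need that independent evidence because ChIP can beat input without real occupancy, particularly in very active genes and near their promoters. Only then try an extra delay of 6 × (R − 1) seconds. Treat it as rough, since it assumes steady polymerase flux and ChIP blurs position.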